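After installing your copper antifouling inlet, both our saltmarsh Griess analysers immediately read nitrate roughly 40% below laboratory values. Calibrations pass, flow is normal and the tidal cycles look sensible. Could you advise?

The copper inlet is very likely responsible, given that both analysers dropped as soon as it was fitted. Please refit the original inlets, or plastic ones, and flush the lines well. Calibrations still pass because the onboard standards normally bypass the inlet, and a partial loss leaves the tidal pattern looking sensible.

The likeliest mechanism is copper dissolving into the sample and, as Cu(I), destroying the diazonium intermediate before it forms the Griess dye. Vanadium reagent generates Cu(I) itself, while cadmium systems are vulnerable because thiols and chloride in estuarine water apparently stabilise it. Less likely, nitrate is being reduced on the metal, which matters particularly if you subtract nitrite, or the new inlet has added enough volume that the flush no longer clears it, although that would usually also delay or flatten the tidal signal.

To confirm it, change one analyser first and compare both with simultaneous grab samples taken nearby, clear of the copper. On the unit still fitted with copper, run five readings back to back after a normal idle period. A climb towards the laboratory value implicates standing water. Then collect some water that has stood in the inlet and measure it promptly on the analyser, with and without a known nitrate spike. Poor recovery indicates interference, whereas good recovery with a low unspiked result indicates real nitrate loss. Use freshly collected marsh water, since a cadmium system can pass with clean standards or Cu(II) spikes and still fail on site. If the plastic inlet still reads low, replace the filter and tubing, which can retain copper deposits.

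For fouling, the safest course is to stay with plastic, cleaning it and changing filters every week or two. An open copper guard around a plastic intake may interfere less than the inlet, but no safe spacing is known. As a stopgap, flush at least three to five inlet and line volumes before each reading, though some bias may remain. Accept either arrangement only once it agrees with grabs to within about 10% at your normal sampling interval, across the salinity range and at slack water.

Please flag all data since installation rather than applying a single correction, because the error probably varies with salinity, temperature and contact time. After any future inlet change, run the same site water through the whole intake and an all-plastic one, and compare the readings.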